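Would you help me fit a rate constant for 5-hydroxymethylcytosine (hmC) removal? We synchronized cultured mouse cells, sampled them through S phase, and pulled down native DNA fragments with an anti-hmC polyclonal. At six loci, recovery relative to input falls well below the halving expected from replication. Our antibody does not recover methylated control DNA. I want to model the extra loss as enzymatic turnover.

The extra loss may arise in the pull-down, so check that before fitting. Replication places each parental hmC opposite a new, unmodified C. An antibody that binds hmC paired with methylcytosine (mC) or hmC can nearly miss hmC/C, even at generous doses. Signal would then collapse without any hmC being removed. Such an antibody can also reject mC/mC, so your specificity control would look perfect.

Most importantly, fully denature DNA saved from every time point and repeat the precipitation with an IgG control. Subtract IgG recovery and normalize to the prereplication sample. For a locus replicated in a fraction f of cells, dilution alone predicts a relative recovery of about 1/(1 + f). Consider a removal term only if the denatured values fall reproducibly below that.

This explanation draws on limited evidence from one polyclonal. Test it by titrating your lot against sequence-matched hmC/mC, hmC/C and mC/mC duplexes on cold native gels, scoring shifted/(shifted + free). Strong binding to hmC/mC alone would mean that your native time course cannot supply a turnover rate.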